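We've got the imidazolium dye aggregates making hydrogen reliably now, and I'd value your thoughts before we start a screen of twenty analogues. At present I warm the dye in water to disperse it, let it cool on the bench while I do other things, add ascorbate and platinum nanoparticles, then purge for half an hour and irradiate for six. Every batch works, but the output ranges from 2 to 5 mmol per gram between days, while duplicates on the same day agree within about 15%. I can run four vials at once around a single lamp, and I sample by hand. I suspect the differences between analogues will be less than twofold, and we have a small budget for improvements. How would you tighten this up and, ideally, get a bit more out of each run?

I'd fix the aggregation step first. Same-day duplicates agree, so the variation probably comes from each day's preparation, and slow cooling can grow larger, much less active crystals. Use a block or bath with fixed concentration and volume, for example 80 °C for ten minutes, rapid cooling to 25 °C, then a fixed wait.

If your dyes are flexible and brighten on aggregating, also try assembling them quickly with salt at room temperature. Concentrated ascorbate can dissolve such dyes, whereas iodide pairs with the cations, drives assembly and still lets platinum work. Titrate sodium iodide into your actual ascorbate mixture until fluorescence levels off (try around 25 mM in molar ascorbate), checking each analogue too. The gain may be severalfold but is uncertain for your dyes, so compare salt, fast cooling and slow cooling on one stock. Repeat the winner on three days, checking absorption spectra and DLS if available.

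Make the ascorbate fresh, set its pH, and use one platinum batch with a fixed addition order. Warm up the lamp, check the GC calibration daily, and swap vial positions to test for uneven light.

Spend the money on temperature control, a rigid stirred vial holder and a light meter. An eight-position LED array comes next if there's enough left.

Include the parent dye in every run and report ratios to it. Three analogues per run means seven runs per pass, so do two shuffled passes with fresh dispersions and repeat the best few. Differences below about 30% will need more replicates.

For more from each run, sample at two, four and six hours to separate rate from lag and decay, and purge the next set meanwhile. If the traces are linear, three-hour runs could double throughput. Before screening, try half and double the platinum to see whether it limits output.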